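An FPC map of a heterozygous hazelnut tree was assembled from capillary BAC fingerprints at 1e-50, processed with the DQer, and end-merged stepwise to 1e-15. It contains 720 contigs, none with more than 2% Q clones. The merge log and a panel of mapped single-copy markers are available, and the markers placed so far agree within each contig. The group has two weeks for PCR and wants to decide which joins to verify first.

The order follows from how joins form. FPC infers overlap from shared bands, so unrelated regions with similar bands can join even in a stringent initial build. Their remaining bands fit the consensus poorly, producing Q clones. Since the DQer only tightens the cutoff, strong false joins can outlast it. Therefore, when Q clones divided by total clones reaches about 20%, a contig deserves independent anchoring ahead of any merge audit.

Here, no contig exceeds 2%. There are no Q-rich survivors to pursue, and no marker conflicts. The least supported joins are those accepted at the loosest cutoff, so the ordinary merge audit is the right choice.

Begin with the 1e-15 merges and work toward stricter ones, testing markers on several clones from both sides. Keep joins whose sides map together. Undo those where at least two clones anchor to each of two chromosomes or distant regions.

Labs have had mixed success using Q clones to predict errors, so include a few randomly chosen contigs as a routine check and widen the search if they fail.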